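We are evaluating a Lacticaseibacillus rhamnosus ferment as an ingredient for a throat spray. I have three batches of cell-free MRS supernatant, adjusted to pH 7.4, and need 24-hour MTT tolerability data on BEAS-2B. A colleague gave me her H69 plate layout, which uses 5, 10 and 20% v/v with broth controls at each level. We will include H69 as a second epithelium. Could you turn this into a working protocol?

The most important change is to move the BEAS-2B doses much lower. Unfermented MRS can take away half their MTT signal at around 3% in 24 hours, although H69 needs about ten times that. Even your lowest dose could make a harmless ferment look toxic. Adjusting the pH will not fix this, and dividing by badly injured controls gives unstable answers.

1. Fix the cell medium, serum level and seeding density you will use throughout. Include untreated wells and cell-free blanks.

2. Match sterile MRS to the supernatant's pH. Add 80 µL to 1,920 µL of cell medium for 4%, then pass 1 mL into 1 mL of medium six times to reach 0.0625%. Dilute each ferment batch the same way.

3. Replace the medium on both lines with these mixtures for 24 hours. Add higher H69 doses, approaching 40%. Expect broth damage in BEAS-2B at 2% and 4%.

4. Work out percentage viability as 100 × (treated − blank)/(untreated − blank). Each line's ceiling is the most broth that leaves about 90%, possibly well under 1% for BEAS-2B. Count a loss of 30% or more as cytotoxic.

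5. Within the ceiling, divide ferment viability by the corresponding broth viability. Also plot both against untreated cells. If the curves coincide, you have shown no added toxicity from fermentation.

6. Compare the epithelia only at concentrations both tolerate. Keep 10% solely as a link to your colleague's work.

If the spray requires higher exposure, replace the broth. You can retain material on a 10 kDa filter and dilute it in cell medium, but this loses small metabolites and no longer tests the whole ferment. Expect the filtrate to remain about as harsh as MRS.

The tolerances I quoted have a narrow evidence base, so rely on your own broth curves for the final doses.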